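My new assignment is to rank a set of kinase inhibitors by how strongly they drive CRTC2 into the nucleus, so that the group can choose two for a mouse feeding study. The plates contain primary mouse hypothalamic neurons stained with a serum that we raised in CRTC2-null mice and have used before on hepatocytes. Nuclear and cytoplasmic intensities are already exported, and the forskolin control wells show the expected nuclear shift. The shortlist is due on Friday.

Sorting the ratios would be easy, but the ranking concerns CRTC2 only if the fluorescence does. The immunized mice kept CRTC1 and CRTC3, yet tolerance does not guarantee that the serum ignores them. CRTC1 is prominent in neurons and also enters the nucleus when cAMP rises, so forskolin cannot distinguish them. Our hepatocyte experience says nothing about abundance here.

The target's share is roughly T/(T + rP), for target abundance T, paralog abundance P and relative reactivity r. If T is tiny, I could be picking compounds for their effect on CRTC1.

My priority is to blot these neurons, at the same culture age, beside liver for all three proteins. I will start with 2–8 ng of purified standards and 25 µg of lysate, and confirm band identities with knockout tissue. Next I will stain wild-type, CRTC2-null and verified CRTC1-knockdown neurons identically, with and without forskolin.

If the signal vanishes without CRTC2, I can rank. If it persists, I need an adsorbed, revalidated serum and new plates, or different cells if CRTC2 is undetectable. Friday's list can describe only nuclear antiserum staining.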